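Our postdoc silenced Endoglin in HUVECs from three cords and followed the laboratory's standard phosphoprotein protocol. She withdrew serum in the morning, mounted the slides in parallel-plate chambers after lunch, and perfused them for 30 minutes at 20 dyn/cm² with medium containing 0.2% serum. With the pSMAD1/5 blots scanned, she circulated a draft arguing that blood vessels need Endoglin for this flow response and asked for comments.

The draft's claim reaches beyond its design. Blood carries plentiful BMP9/10, while this perfusate probably holds too little to activate ALK1 even halfway. Losing a ligand-capturing co-receptor hurts most during such a shortage. With 20% serum, the early deficit should disappear, and by 24 hours silenced cells should carry more pSMAD1/5 than controls. Additional cords on the same protocol would reveal neither outcome.

The essential revision is to omit starvation and use complete medium with 20% serum everywhere, including static slides. Collect separate slides after 30 minutes and 24 hours at 1 and 30 dyn/cm², ramping gradually into prolonged high shear. Judge each knockdown against its matched control, and reserve "required" for a deficit that remains in this medium.

Verify adaptation too. High-shear controls should align and show more KLF2 and less pSMAD1/5 than low-shear controls. Preincubating medium for 30 minutes with 50 ng/mL ALK1-Fc should eliminate the late excess if it depends on ligand.

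Her original blots remain useful for describing ligand deficiency. Even the revised conclusion will concern cultured cells until someone examines vessels.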